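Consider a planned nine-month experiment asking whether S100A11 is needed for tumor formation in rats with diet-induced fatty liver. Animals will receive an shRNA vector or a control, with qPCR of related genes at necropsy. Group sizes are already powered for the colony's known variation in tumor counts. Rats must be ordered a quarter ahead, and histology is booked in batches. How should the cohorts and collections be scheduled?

Noisy tumor counts would ordinarily dominate the planning, but the power calculation has allowed for them.

The weakness of this calendar is that specificity is examined only at the end, and only in RNA. Lengthy suppression of one protein sometimes lowers another in its family without altering the transcript. The experiment then contains an unplanned second intervention, and the control needed to interpret it has never been ordered.

In mice, losing the relative S100A10 raises tumor numbers in fatty liver. If these rats lost it too, and responded likewise, the extra tumors could offset protection from S100A11 loss. Nine months of work might end in the mistaken verdict that S100A11 has no role in tumor formation.

Sustained S100A11 knockdown can indeed reduce S100A10 protein in Pten-deficient mouse liver, while qPCR and short cultures show nothing. Masking has not been demonstrated, however, and laboratories obtain conflicting effects of S100A10 on steatosis. For rats, the schedule should provide a check and time to act on it.

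Run a pilot of about eight animals per arm, collected at one month, before placing the main order. Assay S100A11 and S100A10 in each liver by RT-qPCR and paralog-specific western blot. Do not reject the pilot because fat is unchanged, as improvement can take months. If S100A10 protein falls, order a concurrent S100A10-only arm to establish its effects on fat and tumors. At necropsy, repeat both assays whatever the pilot showed, and book enough histology time to score number and volume separately.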